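What else could move your readout? When bacterial polysaccharide is measured by the removal of Congo red from solution, one answer is gentamicin. This selection antibiotic can precipitate the dye, and the loss gets recorded as polysaccharide that the bacteria never made.

When hydrogen bonding is measured by the shrinking of a free N–H infrared band, an answer is oxidation. Light creates a few radicals in triarylamine amides, and these also diminish the band, probably by clustering with neutral molecules. In both fields, a deliberate treatment adds a second contribution to the total.

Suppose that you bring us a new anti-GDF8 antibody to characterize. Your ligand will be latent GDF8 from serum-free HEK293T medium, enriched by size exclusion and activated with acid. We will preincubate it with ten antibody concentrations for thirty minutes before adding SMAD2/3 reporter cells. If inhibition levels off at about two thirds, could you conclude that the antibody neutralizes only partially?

That conclusion assigns a whole signal to one source, although other sources would add to it unnoticed. Our luminescence corresponds to the lost dye or absorbance, and your acid to the antibiotic or light. Acid can generate unrelated activity in these preparations, possibly from host latent TGFβ, even when untreated controls, dose responses and standards look right. GDF8's share would be exaggerated, and a fully effective antibody might be discarded.

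Before judging it, measure that share with 100 nM GASP1, a selective GDF8/GDF11 antagonist. Convert responses to mature GDF8 equivalents, and score the antibody against only the GASP1-sensitive amount. Supply an empty-vector purification given the same acid treatment, because a complete blocker should bring the signal down to about its level. We also advise repeating the test without acid, on cells transfected with the activating protease TLL2.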